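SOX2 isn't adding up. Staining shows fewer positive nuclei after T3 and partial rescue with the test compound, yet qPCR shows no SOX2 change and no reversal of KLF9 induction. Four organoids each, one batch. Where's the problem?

These results can all be real, but the weak point is the apparent rescue. With four organoids from one batch, a few extra rosettes or a different section depth can produce it.

Persistent KLF9 induction argues against the compound broadly blocking T3 signaling, but leaves transport or deiodinase inhibition open. With chronic exposure, silychristin and iopanoic acid can both soften the loss of SOX2-positive cells while T3-responsive transcripts stay high or rise.

The SOX2 results needn't conflict either. Staining counts cells above a protein threshold, while qPCR averages RNA over the whole organoid, so a local loss of progenitors can disappear in the average. Even a 30% drop in mRNA is only half a cycle.

Start by recounting blind, using at least three sections per organoid at matched depths, with identical imaging settings and necrotic cores excluded. Express SOX2 as a fraction of DAPI nuclei and plot each organoid as one point. If the rescue depends on one organoid, treat it as sampling noise. If it vanishes with a small threshold change, you may be scoring dimmer cells as lost cells, so restain all groups together and compare nuclear intensities. Check that raw reference Cts are steady across groups too.

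If the rescue survives, the compound may alter T3 handling, preserve progenitors independently of T3, or kill neurons and so raise the SOX2 fraction. Stain neighboring sections for Ki-67, HuC/D and cleaved caspase-3 to separate proliferation, differentiation and death, and compare absolute counts as well as fractions.

Next time, run vehicle, T3, compound alone and the combination in three independent batches, with about six organoids per group for each readout. A similar SOX2 gain with compound alone would point to a T3-independent effect. Include T3 near its half-maximal dose, since saturation can hide antagonism, and add HR and a 48-hour harvest to catch direct responses before cell composition shifts. Also measure medium T3 against organoid-free wells 48 to 72 hours after feeding. Reduced depletion without tissue loss suggests transport or deiodinase inhibition, and a raised ratio of 3,3'-T2 to 3'-T1 by LC-MS/MS favors the latter.

If staining and qPCR still disagree, count SOX2-positive cells by flow cytometry to remove section bias. KLF9 in situ hybridization with SOX2 staining would reveal any antagonism confined to progenitors. Until then, report the rescue as preliminary.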